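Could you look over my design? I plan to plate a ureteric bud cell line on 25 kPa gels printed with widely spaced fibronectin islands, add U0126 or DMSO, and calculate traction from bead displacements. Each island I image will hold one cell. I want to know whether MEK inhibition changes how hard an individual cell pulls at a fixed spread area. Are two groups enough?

Yes, two groups will answer that. Extra conditions become necessary when someone wants a general statement about epithelial sheets. On fibronectin-coated 25 kPa gels, a ureteric bud line given U0126 pulls less than its controls at about 80% confluence and more at 100%, so a sheet measured at one coverage gives only part of the answer.

Your islands each hold one cell. There are no neighbors to touch and no gaps to close, and your question is about individual cells, so a second confluence has no place in the design.

Seed both groups from one passage onto one gel batch, using the same island size and shape. Match the DMSO concentration, culture time and exposure. Image the beads under cells that fill their islands, remove the cells, and take the relaxed reference image. Calculate root mean square traction for each cell, then repeat with independent cultures and compare the groups across those repeats.

Go ahead with U0126 against DMSO, and report the result as the response of single cells at that spread area.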